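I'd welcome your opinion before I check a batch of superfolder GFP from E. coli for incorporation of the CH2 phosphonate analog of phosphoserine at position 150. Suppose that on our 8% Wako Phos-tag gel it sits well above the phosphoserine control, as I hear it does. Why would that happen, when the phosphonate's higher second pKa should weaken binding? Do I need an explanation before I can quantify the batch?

It does run there, pulling clear while the phosphoserine and serine forms still overlap. The shift comes from interaction with the Phos-tag gel, since it vanishes on ordinary SDS-PAGE. Chelation of the phosphonate is the likely interaction, though that is unproven, and why it should slow the analog more than phosphoserine remains an open question. Your measurement doesn't depend on the answer. Include standards of all three forms, try 25 mA for 100–120 minutes, and leave serine and phosphoserine unresolved. Take the high band aligned with the analog standard, and divide its intensity by the total of both bands.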